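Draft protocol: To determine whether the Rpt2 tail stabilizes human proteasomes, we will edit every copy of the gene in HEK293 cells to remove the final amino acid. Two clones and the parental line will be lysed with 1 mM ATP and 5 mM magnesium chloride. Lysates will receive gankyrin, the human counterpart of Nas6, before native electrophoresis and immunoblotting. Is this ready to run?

Comments: The draft uses a slightly altered component as its zero without establishing that it is one. When some activity persists, and the readout needs only a little, "off" can look just like "on". Pichia yeast that strongly secrete a protein from a methanol-induced promoter can stain fully on colony blots without any methanol, probably because leaky output accumulates and saturates the stain.

Here the edit leaves two thirds of the docking motif, and a partial hold might suffice to keep the particles together. Unchanged gels would then be misread as showing that the tail contributes nothing.

Budding yeast gives grounds for concern. Trimming one residue makes Rpt3 and Rpt5 mutants vulnerable to Nas6, but Rpt2's smaller contribution emerges only with the entire motif removed. Neither that rule nor the challenge assay can be assumed to transfer to human cells, so revise before starting.

1. Make the three-residue deletion the principal allele, keeping the shorter one for comparison.
2. Confirm that the cells grow and contain enough 26S, as the yeast mutants do.
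3. Titrate gankyrin, starting at 0.1 and 1 µM, to find doses that spare parental proteasomes.
4. Compare both alleles at the highest such dose. If only the full deletion loses doubly capped particles and gains free regulatory particle, the shorter allele is hiding the tail's role.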